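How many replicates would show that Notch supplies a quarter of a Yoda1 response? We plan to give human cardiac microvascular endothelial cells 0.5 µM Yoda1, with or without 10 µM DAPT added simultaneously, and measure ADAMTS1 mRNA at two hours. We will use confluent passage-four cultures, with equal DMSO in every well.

Best answer: Solvent effects are the usual worry, but your matched DMSO covers those. I am more concerned that you define a pathway's share by what one drug removes. If a drug also weakens another process feeding the readout, its target gets credit for both, and replication only makes the error more precise. Yeast workers meet this with guanidine, a chaperone inhibitor whose separate toxicity at room temperature can make the chaperone seem necessary for growth.

Your other process is calcium entry, and weakening it would inflate Notch's share. At these doses DAPT cuts Yoda1-evoked entry by roughly 30%, so losing a quarter of the induction cannot implicate Notch at any sample size.

First run parallel fura-2 wells with and without DAPT, keeping doses and timing identical. Add an arm with 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage without detectably altering entry. Then calculate your replicates from pilot variability in that comparison.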